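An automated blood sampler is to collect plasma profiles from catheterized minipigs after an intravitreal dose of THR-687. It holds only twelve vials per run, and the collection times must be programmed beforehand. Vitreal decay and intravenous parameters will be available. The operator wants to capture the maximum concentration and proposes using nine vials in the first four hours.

**1. What would that program miss?**

It would miss the peak. A model sending drug straight from vitreous to blood predicts about two hours, but in minipigs THR-687 peaks broadly at roughly 12–24 hours. Automating the draws does nothing to change that.

**2. How can the operator represent the later peak?**

Put a transit amount B after the vitreal amount A, with dA/dt = −k1·A and dB/dt = k1·A − k2·B. Start A at the full dose and B at zero, and send k2·B into the central compartment. Take k1 from vitreal decay and the systemic rates from intravenous data, leaving k2 to be fitted to plasma.

**3. How should the final times be chosen?**

Simulate direct and slow transfer, then check the timing with a one-dose pilot, since results vary among labs. Reload the sampler to cover hour one through three vitreal half-lives densely, with a tail to six. If vial one is highest, start earlier. If the direct curve matches throughout, keep it. If the peak is clearly later, fit k2, recheck the shape and spread the twelve vials across the observed rise, peak and tail.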